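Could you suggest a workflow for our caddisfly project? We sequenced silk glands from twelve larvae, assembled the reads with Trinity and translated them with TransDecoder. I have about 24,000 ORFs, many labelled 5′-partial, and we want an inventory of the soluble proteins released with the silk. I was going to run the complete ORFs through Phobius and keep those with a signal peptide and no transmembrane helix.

That filter can lose real silk components, because it trusts every predicted start. TransDecoder sometimes chooses a methionine too far upstream. If no in-frame stop intervenes, it can also translate from the transcript's edge and call a whole protein 5′-partial. Either way, surplus residues precede the signal peptide, and Phobius may report its hydrophobic core as a transmembrane helix. The essential change is to trim and retest these proteins before rejecting them.

1. Run Phobius on all 24,000 ORFs, including the partial ones, and save the signal peptide positives.
2. From the negatives, collect those with a helix beginning in roughly the first 70 residues. Include ORFs labelled complete.
3. Search upstream from that helix for the closest methionine, so that the hydrophobic core stays intact. Remove everything before the methionine and log the cut. If there is none, mark the ORF unresolved.
4. Run Phobius on the shortened sequences, and adopt a new start only where it now finds a signal peptide.
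5. Flag these rescues and merge them with your saved positives. Only then exclude proteins that still have a helix.

The 70-residue window is an untested starting point. Plot the fraction rescued against the original helix position, and extend the window if rescues are still common at its boundary.

A real membrane anchor can also pass after trimming, which calls for particular care in an unfiltered set like yours. Check that homologs begin near each new start and that the deleted stretch is not conserved. Confirm the cleavage site with a second predictor, such as SignalP. If you obtain silk proteomics, peptides from a deleted stretch would argue against that cut.

There is no established recovery rate. Estimate what a single pass would have cost you as rescued / (rescued + first-pass positives). Your inventory will still lack proteins whose signal peptides were never assembled and those exported without one.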